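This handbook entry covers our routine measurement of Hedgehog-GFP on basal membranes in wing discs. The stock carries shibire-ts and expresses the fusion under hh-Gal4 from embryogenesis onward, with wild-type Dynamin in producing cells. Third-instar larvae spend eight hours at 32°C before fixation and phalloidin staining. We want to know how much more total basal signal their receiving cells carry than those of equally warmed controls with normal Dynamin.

1. Confirm the expression history. Basal imaging misleads when Hedgehog is induced together with the block, because new protein forms apically biased puncta. This stock expresses continuously and we want the total basal pool, so basal imaging is appropriate.
2. Locate the basal surface with phalloidin and acquire short stacks there, since membrane accumulation is expected at that level.
3. Keep settings identical and subtract background, so that per-disc mean intensities are comparable between genotypes.
4. Report the difference as total basal accumulation, because the signal can include protein of any age.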